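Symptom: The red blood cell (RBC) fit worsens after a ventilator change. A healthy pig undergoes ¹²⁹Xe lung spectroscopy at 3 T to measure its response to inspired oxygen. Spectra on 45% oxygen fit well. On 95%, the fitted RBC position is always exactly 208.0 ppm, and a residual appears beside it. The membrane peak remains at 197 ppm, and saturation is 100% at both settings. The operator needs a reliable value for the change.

The usual remedy is to reshim and keep tight frequency limits, but this assumes that saturated blood has a fixed resonance. In pigs, the RBC shift decreases with oxygenation, contrary to human blood, and seems to continue decreasing past saturation. Expect nearly 2 ppm between these settings.

Likely cause: The peak has crossed the fit's lower bound. Reference drift would have moved the membrane peak as well.

Fix: Lower the bound to about 204 ppm and take starting values from the averaged spectrum at each setting. Refit in the time domain, making the gas and RBC lines Lorentzian and the membrane line Voigt. Report the RBC-membrane gap with both shifts, and analyze them against arterial oxygen pressure (PaO₂). Between about 180 and 390 mmHg, the peak should lie near 208.8 − 0.01 × (PaO₂ − 180) ppm.

Check: That formula has little data behind it, so return to 45% for about 20 minutes, draw a blood gas, and rescan at the same inflation before giving any gadolinium. The gap should widen again.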